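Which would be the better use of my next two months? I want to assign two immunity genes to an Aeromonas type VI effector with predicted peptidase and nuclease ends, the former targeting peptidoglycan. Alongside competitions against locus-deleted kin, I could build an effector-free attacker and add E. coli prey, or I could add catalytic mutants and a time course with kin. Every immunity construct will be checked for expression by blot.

Poor immunity expression is what people usually fret about, and your blots cover it. What separates your options is that one changes the target while the other examines the same target more closely. When a target is unresponsive, finer measurement only makes a misleading negative more convincing.

If your kin tolerate the peptidase, its catalytic mutant will match the intact version throughout the time course. You would finish with apparently strong evidence against a real toxin, and no partner for one immunity gene. Direct evidence for such tolerance is limited to one effector and its basis is unknown, but your second option couldn't expose it.

Take the first. Kin can survive delivery of a functional domain despite losing its immunity gene, and it takes a susceptible species to show that pair. Check E. coli by expressing each domain in it, exporting the peptidase to the periplasm. Make sure your effector-free attacker secretes Hcp and kills no better than a secretion-deficient strain. Then deliver the full effector and each truncation to both species, carrying an empty vector, either gene or both, and compare log counts within each species.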